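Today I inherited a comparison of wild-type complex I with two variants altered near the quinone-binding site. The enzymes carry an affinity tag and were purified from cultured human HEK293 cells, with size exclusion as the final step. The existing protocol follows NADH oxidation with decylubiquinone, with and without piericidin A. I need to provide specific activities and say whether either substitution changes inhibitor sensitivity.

Is there anything in these tubes that would make NADH the wrong donor? With Yarrowia enzyme I would worry about NDH2, an alternative dehydrogenase that can co-purify and make dead variants seem active and piericidin-resistant. That is when deamino-NADH is needed. These preparations come from human cells, however, and mammals have no NDH2 to carry over. I will keep the NADH protocol.

I will give all three enzymes identical conditions, add 200 µM decylubiquinone, and start with 200 µM NADH, pairing each well with one containing 1 µM piericidin. From the linear part of the A340 minus A380 trace, I get µmol/min/mg as |ΔA/min| divided by the product of 4.81 mM⁻¹ cm⁻¹, the path in cm and the enzyme concentration in mg/mL.

Inhibited wild type will define background, and I will check that each variant exceeds it before making any adjustment for complex I content. If one stays clearly above that level with piericidin present, I will titrate the inhibitor to confirm resistance.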